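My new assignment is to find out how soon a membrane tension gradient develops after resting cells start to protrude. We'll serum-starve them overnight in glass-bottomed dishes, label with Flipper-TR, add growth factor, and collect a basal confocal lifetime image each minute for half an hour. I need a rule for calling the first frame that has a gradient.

Any such rule treats whatever lies in the focal plane as one membrane, although at the perimeter a second comes within reach. Material that a method fails to separate from its target gets counted as target. It happens when milk-producing organelles are extracted with carbonate: some soluble protein floats with the membranes, possibly trapped or aggregated, and is classed as membrane-associated.

My stowaway is the free upper surface. On glass its lifetime exceeds that of adhered membrane by roughly 0.25 ns, and this probably produces the high band seen in the outer 1–2 µm even with actin arrested. The gradient I'm waiting for is only about 0.2 ns in total. A threshold on edge minus centre could be crossed too early, even before stimulation, and I'd conclude that tension precedes protrusion.

So I'll define onset by the long, roughly linear fall that reaches 10 µm or more inward. For every frame I'll make profiles in 0.5 µm bins, discard the first 2–3 µm, and fit to 10–12 µm. I'll refine the cutoff from where pooled retracting-edge profiles flatten, then hold it fixed. Onset will be the first sustained rise in the front's steepness above its prestimulus range, while the rear stays near zero.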